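A microbiologist would naturally assume that enough azide to preserve a buffer will halt metabolism. Yet established Salmonella biofilms stay active at such doses, possibly because they have other routes to energy. A compound that needs active cells to disperse the film then appears to work without them.

Similarly, Pichia yeast with a methanol-controlled gene should make almost no product without methanol. A strong secretor can nevertheless stain fully on a colony blot, probably because a trickle of protein accumulates and saturates the stain.

In both cases, something turned down is mistaken for something turned off.

**Exercise**

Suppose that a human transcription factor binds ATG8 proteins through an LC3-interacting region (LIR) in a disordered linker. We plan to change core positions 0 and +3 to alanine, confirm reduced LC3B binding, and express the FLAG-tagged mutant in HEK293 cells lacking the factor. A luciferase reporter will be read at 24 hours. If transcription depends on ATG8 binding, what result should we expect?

**Solution**

The plan treats a small change as a complete shutdown on the strength of one measurement. Whatever activity escapes that measurement may still drive the response. The substitutions correspond to the low azide dose, and the accumulating luciferase to the sensitive stain. LC3B is only one of six ATG8 paralogs, and others may stay bound, possibly through contacts beside the core. The reporter could therefore be nearly normal, falsely suggesting independence. This behaviour is known from one protein, so it needs checking here.

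A double-alanine mutant can lose LC3B binding while keeping most ATG8 partners and its function. Unlike azide, a mutation has no dose to raise, so build a deletion alongside it, starting with positions −1 through +8. Pull down wild type and both mutants with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Call a mutant binding-deficient only when every interaction seen with wild type is strongly reduced, then compare both in the reporter assay.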